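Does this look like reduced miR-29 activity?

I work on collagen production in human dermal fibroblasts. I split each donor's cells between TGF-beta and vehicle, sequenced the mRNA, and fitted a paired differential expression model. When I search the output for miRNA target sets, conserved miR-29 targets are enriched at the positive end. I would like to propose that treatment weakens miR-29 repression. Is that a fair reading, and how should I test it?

Test the per-gene changes between treatment and vehicle, which your model already provides. Filter out poorly expressed genes, then use a one-sided rank sum test to ask whether conserved miR-29 targets have more positive log fold changes than other predicted miRNA targets. Run size-matched random sets and other seed families too, so you can tell a specific response from a broad drift.

There would be a problem if you had sequenced only treated cells and found these targets more highly expressed than other genes. That pattern does not distinguish an especially scarce miRNA from one with unremarkable targets, and may reflect the kinds of genes in the set. Your vehicle cultures supply each gene's own baseline, however. You have seen the same transcripts increase between conditions, so weakened repression is a fair reading.

Go ahead and describe the result as consistent with reduced miR-29 family activity. Shared seeds prevent you from naming the responsible member. Because TGF-beta also changes transcription, the usual follow-up is to measure miR-29 by RT-PCR and see whether restoring it blunts the rise.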